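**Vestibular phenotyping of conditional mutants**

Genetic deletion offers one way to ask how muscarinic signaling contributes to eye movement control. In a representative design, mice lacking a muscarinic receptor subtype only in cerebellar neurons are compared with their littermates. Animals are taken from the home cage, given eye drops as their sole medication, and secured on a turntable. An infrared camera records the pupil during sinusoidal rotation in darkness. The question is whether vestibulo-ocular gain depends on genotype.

Prepare the recorded eye with pilocarpine alone, identically in mutants and littermates. Darkness enlarges the pupil until its border is difficult to follow, and pilocarpine counters this by activating muscarinic receptors on the iris sphincter.

A different preparation is needed when animals receive a systemic antagonist such as scopolamine. The antagonist reaches the iris and blocks pilocarpine's target, so brimonidine/timolol is added in all groups to lessen the opposing adrenergic pull. Here, however, the deletion is confined to the cerebellum and no antagonist is given. The sphincter retains its receptors and can respond normally. Additional agents would offer little, while absorbed brimonidine could depress gain through sedation and timolol could lower heart rate.

The standard procedure therefore applies.

1. Allow full recovery from headpost surgery, and accustom each animal to the restraint before collecting data.
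2. Apply a small drop of 1–2% pilocarpine and remove any overflow. Choose the least amount that keeps the pupil trackable for a whole session, and use it for both genotypes.
3. Wait a fixed interval for constriction to settle, then inspect the image in darkness. The pupil margin should clear the eyelids across the expected range of movement.
4. Calibrate the tracker for each animal. Record pupil diameter throughout and account for it when converting image position to eye angle.
5. Deliver the same stimuli to all animals, for example 0.2, 0.5 and 1 Hz at a peak velocity of 25°/s. Monitor body temperature and wakefulness.
6. Exclude blinks and fast resetting movements, then compute gain as the amplitude of the slow eye response divided by that of the table.
7. Compare genotypes at equivalent points in the testing sequence, because repeated measurement can itself reduce gain modestly.

With clean tracking and comparable arousal, a difference in gain can be interpreted in the ordinary way, as an effect of genotype on the reflex.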